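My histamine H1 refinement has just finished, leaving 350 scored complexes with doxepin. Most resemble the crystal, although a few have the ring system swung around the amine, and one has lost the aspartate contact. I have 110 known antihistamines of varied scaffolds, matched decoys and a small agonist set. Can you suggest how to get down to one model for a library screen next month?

The usual first move is to delete the swung poses and the one missing its salt bridge. Leave them eligible. Doxepin is absent during screening, and the space left by an odd pose may fit other antihistamines better. Even a faithful pose can leave a pocket that screens worse than your crystal.

Retain roughly 25 complexes using normalized docking and protein-quality scores, weighted equally. Record each residue's interaction types as a binary fingerprint, then cluster hierarchically using 1 − (interactions in both / interactions in either). Begin at a cutoff of 0.6 and aim for a handful of groups. Advance the best scorer from every group, even a group of one.

Dock your test compounds into those models and the crystal, taking the best of three runs. Compare early antihistamine recovery against decoys and against agonists, and inspect each scaffold, since refinement will favor doxepin-like tricyclics. Use whichever structure best covers your desired chemistry, even the crystal.

Odd poses can also fail badly, and the evidence is limited, so reserve some antihistamines beforehand to check your selection.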